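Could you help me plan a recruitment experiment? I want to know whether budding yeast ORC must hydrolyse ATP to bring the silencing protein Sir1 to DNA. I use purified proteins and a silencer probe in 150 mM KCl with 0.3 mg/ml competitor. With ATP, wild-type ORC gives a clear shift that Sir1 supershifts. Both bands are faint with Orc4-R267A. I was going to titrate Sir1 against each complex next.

Build the titration around wild-type ORC with ATP versus ATPγS. Sir1 can only supershift probe that already carries ORC, and R267A probably supplies too little. Its reputation for normal binding comes from mild footprinting. In buffer like yours, ATP raises wild-type binding around sevenfold and does nothing for the mutant, whereas ATPγS preserves wild-type binding.

First, check this on your silencer, since the defect is documented for just one origin. Without Sir1, test both complexes with each nucleotide and in apyrase-pretreated mixtures lacking nucleotide. Include an Orc1 Walker A complex and a probe with its ORC site disrupted. Stay below saturation, calculate shifted/(shifted + free) for the single-ORC band, and set wild type with ATP to one on each gel.

Next, titrate Sir1 at matched ORC occupancy. Express recruitment as supershifted/(supershifted + ORC-only). Keep incubations short, or measure ATPγS turnover.

If recruitment survives with ATPγS, the mutant's faint supershift is no evidence that it needs hydrolysis. Any claim about how long these complexes last will need a separate dissociation experiment.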